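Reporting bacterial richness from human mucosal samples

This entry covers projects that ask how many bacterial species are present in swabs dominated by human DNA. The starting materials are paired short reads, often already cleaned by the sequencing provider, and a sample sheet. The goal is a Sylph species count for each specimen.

Such counts come from whatever reads survive host removal. Unpaired, very-sensitive-local Bowtie2 can reduce them by approximately two-thirds, although evidence beyond nasal samples is lacking.

1. Run that filter and default end-to-end alignment separately against T2T-CHM13, even on cleaned reads, because they remain susceptible.
2. Profile fully surviving pairs identically to isolate the filter's effect.
3. Calculate each specimen's loss as 1 − (sensitive richness / default richness), since viral simulations and composition checks miss vanishing rare species.
4. Present both counts and test conclusions under each, because either could be biased.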